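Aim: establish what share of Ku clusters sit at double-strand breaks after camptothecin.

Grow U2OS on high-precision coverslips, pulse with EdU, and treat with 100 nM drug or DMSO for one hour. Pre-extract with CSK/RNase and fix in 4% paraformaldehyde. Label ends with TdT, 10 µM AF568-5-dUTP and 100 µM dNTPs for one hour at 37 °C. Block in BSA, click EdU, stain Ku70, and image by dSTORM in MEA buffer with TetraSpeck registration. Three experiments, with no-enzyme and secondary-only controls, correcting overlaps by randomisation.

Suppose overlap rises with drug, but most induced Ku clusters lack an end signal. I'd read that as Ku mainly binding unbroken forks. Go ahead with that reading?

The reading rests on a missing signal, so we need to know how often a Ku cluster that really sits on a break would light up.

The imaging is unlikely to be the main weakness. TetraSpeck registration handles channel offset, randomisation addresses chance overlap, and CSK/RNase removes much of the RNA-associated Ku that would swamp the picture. The labelling reaction is less secure. What is the chance that a single tail contains any dye? With 10 µM AF568-dUTP against 100 µM dNTPs, at most one available nucleotide in eleven is fluorescent. If TdT prefers natural nucleotides to one with a bulky dye attached, as seems likely, the incorporated share will be lower still. We cannot count on long tails to compensate after one hour in fixed chromatin, so an end could be found and extended yet remain invisible.

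A collapsed fork may offer just one double-stranded end, leaving no second chance to detect it. We would then see exactly the proposed result, with some extra overlap after camptothecin and a majority of Ku clusters apparently lacking ends. Omitting enzyme or primary antibody tests only for false signal, so neither would warn us. We cannot say how many breaks are lost, but the cause is one we can change.

I would withhold the unbroken-fork reading and relabel with the ratio reversed, using 50 µM dye-dUTP and 10 µM total dNTPs, while extending the reaction to about 12 hours at 37 °C to allow for slow incorporation. We should estimate the share of Ku at breaks only once end counts have plateaued above a low no-enzyme background.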